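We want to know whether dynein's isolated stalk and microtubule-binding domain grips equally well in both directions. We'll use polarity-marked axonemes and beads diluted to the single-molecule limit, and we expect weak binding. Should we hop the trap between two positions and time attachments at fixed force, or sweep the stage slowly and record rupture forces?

Multiple attachments would be the usual worry, but your dilution takes care of those. What separates your options is how suddenly the force arrives. A bond that has been jerked to a given load may behave differently from one eased up to it, so equal final forces needn't mean equivalent tests.

For this fragment, hopping the trap can raise forward release rates while leaving backward rates unchanged, possibly through the brief spike in loading. You could then credit the protein with a directional preference that vanishes under gentle pulling.

Choose the sweep. For a weak binder, use a stationary trap at 0.025 pN/nm and move the stage back and forth at 225 nm/s, giving about 5.6 pN/s. Accept only attachments that start at zero force, excluding any rebinding before the bead returns to center. Compare the two rupture-force distributions with a Kolmogorov–Smirnov test. To show that you could detect a difference, also run the complete motor domain without nucleotide, which should break near 1.6 pN forward and 2.7 pN backward.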